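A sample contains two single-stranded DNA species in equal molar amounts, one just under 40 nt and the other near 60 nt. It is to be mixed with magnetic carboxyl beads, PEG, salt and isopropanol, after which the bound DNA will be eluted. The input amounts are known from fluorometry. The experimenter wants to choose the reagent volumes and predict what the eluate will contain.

Each species elutes in an amount equal to its input multiplied by its fractional recovery. With equal inputs, the output ratio is therefore the ratio of recoveries.

Assuming that both bind reasonably well in abundant alcohol overestimates the shorter one severalfold. Each length has its own steep binding curve. At 7.5% PEG, the midpoint lies near 39% isopropanol for 58 nt but near 48% for 37 nt. Choosing 41%, between those midpoints, gives recoveries of roughly 80% and a little over 10%, or about seven long molecules per short one. Less alcohol favors purity, and more favors yield.

To reach Q percent isopropanol, let the final volume be V. A bead stock containing 20% PEG and 2.5 M NaCl must occupy 0.375V, and pure isopropanol occupies QV/100. The sample volume X fills the remainder, so V = X/(0.625 − Q/100). For 50 µl at 41%, add 87 µl of beads and 95 µl of isopropanol.

Clean separation needs a gap of about 20 nt. Recoveries can shift in mixtures or with other bead formulations, so confirm the ratio by electrophoresis.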